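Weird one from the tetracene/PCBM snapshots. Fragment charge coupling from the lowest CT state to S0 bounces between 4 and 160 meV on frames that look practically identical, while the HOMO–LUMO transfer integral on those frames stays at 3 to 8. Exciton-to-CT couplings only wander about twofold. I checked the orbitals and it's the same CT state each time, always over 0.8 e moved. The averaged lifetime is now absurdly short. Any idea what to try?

If these are two-state couplings, my bet is that nearby local excitons are contaminating the S0/CT transition charge. The fragment charge formula multiplies that small number by the large energy gap, so errors that barely affect exciton-to-CT couplings become huge here. Moving 0.8 e only checks the diagonal term, and since 160 versus 4 meV is 1,600-fold in rate, a few spikes can set your lifetime.

Not every system suffers from this, so test two high and two low frames first. Run multistate diabatization with S0, the low excitons (including bright ones) and at least three CT states, because PCBM has three closely spaced acceptor orbitals. Add states until the couplings settle. If the spikes collapse toward your transfer integrals, rerun all frames that way.

If they survive, print the gap and full charge difference matrix. The donor and acceptor transition charges should sum to zero. If you use your own script, check that it symmetrizes the transition density and reads all amplitudes, since printed lists are usually truncated. Then tighten convergence and replace Mulliken with Löwdin or Becke populations, especially with diffuse functions. If the spikes vanish, keep those settings. Check the transfer integrals to LUMO+1 and LUMO+2 too, as a large one could make the variation real.

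Failing that, combine those three integrals using the signed CT amplitudes, with a factor of √2 for the singlet, and spot-check with constrained DFT. Apply that to every frame rather than clipping outliers, then average the rates.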